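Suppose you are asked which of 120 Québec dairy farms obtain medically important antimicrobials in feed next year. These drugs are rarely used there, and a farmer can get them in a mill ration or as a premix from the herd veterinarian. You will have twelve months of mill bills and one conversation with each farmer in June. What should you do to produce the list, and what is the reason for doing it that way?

Ordinarily you would check bills against conversations and trust a match. Yet both can leave out the very same farms.

For the bills, we know why: a veterinarian's sale never passes through the mill. For the conversations, we don't. A June interview cannot capture an August purchase, but timing has not been shown to explain the gap.

So gather prescriptions and premix sales from all the farms' veterinarians, go through them farm by farm, and add the buyers you lacked. If those records are closed to you, say "at least this many."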